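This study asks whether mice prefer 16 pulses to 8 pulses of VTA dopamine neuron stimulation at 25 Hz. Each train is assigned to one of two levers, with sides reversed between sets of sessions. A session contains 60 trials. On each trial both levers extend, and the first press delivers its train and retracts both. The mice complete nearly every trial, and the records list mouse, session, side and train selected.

We will analyze the proportion of 16-pulse choices directly and leave the schedule unchanged. A mixed-effects logistic regression will include the side assigned to the longer train as a centered predictor, with random intercepts for mouse and for session within mouse. We will report the estimated choice probability and its 95% confidence interval against 0.5.

We considered whether pressing speed could mask a difference. That happens when the outcome is response rate on a continuously available lever, where weak and strong trains can both elicit near-maximal pressing. Such experiments benefit from piloting a lockout near 1 s after train offset, or a moderate ratio. Laboratories differ in which schedules animals tolerate, so anyone measuring rates should check their own setup.

Here, each trial ends with one press, and the outcome is which lever received it. A mouse moving at top speed remains free to choose either train, so a rate ceiling cannot force the two to tie. Omitted trials will be tabulated, and a reliable excess of 16-pulse choices across side assignments will be read as preference.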